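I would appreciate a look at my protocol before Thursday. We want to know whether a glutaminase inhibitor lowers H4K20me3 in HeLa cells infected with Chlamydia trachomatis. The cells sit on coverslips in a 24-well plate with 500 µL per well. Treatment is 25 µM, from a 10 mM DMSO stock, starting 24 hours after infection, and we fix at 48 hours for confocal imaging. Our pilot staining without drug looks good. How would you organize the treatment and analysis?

Most people would replace the medium in every well with fresh medium containing drug or DMSO, but that exchange itself partly suppresses hypermethylation at 48 hours. Drug versus DMSO is still a valid comparison. However, the infection's effect shrinks, leaving less for your inhibitor to reduce, and you cannot see the loss if every well was fed. Restored iron and α-ketoglutarate may be responsible, although that is unproven.

1. Assign triplicate infected and mock wells to four conditions: inhibitor, DMSO, untouched, and fresh medium alone. This fills your plate. Whatever else changes, keep the untouched infected wells.
2. Calculate the dose as well volume × final concentration / (stock concentration − final concentration). Yours is 500 × 25 / (10,000 − 25), or 1.25 µL.
3. At 24 hours, draw about 100 µL from the well, mix the stock into it, return it to that well, and rock the plate. Do the same with DMSO for the vehicle wells.
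4. If solubility forces a full exchange, refresh inhibitor and DMSO wells alike and still leave the untouched set alone. Keep volume, cell density, and feeding times constant between runs.
5. Fix at 48 hours and measure individual nuclei. Mask out inclusions, because DAPI stains them too.
6. Report intensities and the percentage of nuclei above twice the mean of uninfected nuclei from the same condition, since only some infected cells respond.
7. Confirm hypermethylation in untouched infected wells. Compare these with fresh-medium wells to measure the loss from feeding, and with DMSO wells to check that dosing preserved the phenotype. That check matters because the advantage of dosing this way is inferred. Then compare inhibitor with DMSO.
8. Measure bacterial load by inclusion fluorescence. Methylation follows load, so a metabolic inhibitor that slows the bacteria could lower H4K20me3 indirectly.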